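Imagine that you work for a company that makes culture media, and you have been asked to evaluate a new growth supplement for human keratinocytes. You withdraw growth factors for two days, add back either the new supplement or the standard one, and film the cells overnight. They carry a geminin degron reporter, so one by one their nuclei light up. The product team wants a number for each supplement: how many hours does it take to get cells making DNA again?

Most people would subtract the feeding time from the time each nucleus starts brightening. That gives you the time to APC/C-Cdh1 inactivation. In cycling cells, replication starts at about the same moment. But in the breast line MCF10A, coming out of mitogen starvation, EdU becomes detectable roughly an hour later, so the subtraction makes entry look early. The evidence for that hour is narrow, and your keratinocytes need their own number.

So film extra wells for each supplement, plus a cycling control. Locate every onset with the same fitting routine. While plenty of cells are entering S phase, give EdU for 10–15 minutes, fix straight away, and pair each nucleus with its movie. Sort the cells by time since onset into 20–30 minute groups, ideally with over fifty in each. Find where median EdU climbs above the dark G1 cells and stays there. That is your offset, and it should be close to zero in the control.

Now add each supplement's offset to its onset times, subtract the feeding time, and give the team that answer.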